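A protein that lingers in a frog egg degradation assay is easily read as inherently stable. However, the cell lysate used to make it can also attach phosphates, speeding its conversion to a protected form. The degradable fraction reads low. In general, whatever builds a molecule may also edit it.

**Exercise.**

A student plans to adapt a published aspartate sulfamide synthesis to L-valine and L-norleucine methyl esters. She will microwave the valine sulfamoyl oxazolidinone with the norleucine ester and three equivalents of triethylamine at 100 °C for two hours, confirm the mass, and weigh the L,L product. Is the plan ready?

**Solution.** No. Her conditions are energetic, and her substrates can react away from the intended bond, which invites unnoticed variants. Like the lysate, the basic mixture may alter what it makes, here by inverting α-carbons. Diastereomers would be weighed as product, inflating the L,L yield.

Limited evidence shows that the published heating with base can give such mixtures, probably through deprotonation. Her esters and microwave are untested, so she should be prepared for doubled NMR signals and measure them. Better, she should make the sulfamoyl chloride without base, using 3.3 equivalents of sulfuryl chloride in hot acetonitrile for 24 hours. She should then couple on ice, adding triethylamine last, stir for 30 minutes at room temperature, and check that crude product too.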